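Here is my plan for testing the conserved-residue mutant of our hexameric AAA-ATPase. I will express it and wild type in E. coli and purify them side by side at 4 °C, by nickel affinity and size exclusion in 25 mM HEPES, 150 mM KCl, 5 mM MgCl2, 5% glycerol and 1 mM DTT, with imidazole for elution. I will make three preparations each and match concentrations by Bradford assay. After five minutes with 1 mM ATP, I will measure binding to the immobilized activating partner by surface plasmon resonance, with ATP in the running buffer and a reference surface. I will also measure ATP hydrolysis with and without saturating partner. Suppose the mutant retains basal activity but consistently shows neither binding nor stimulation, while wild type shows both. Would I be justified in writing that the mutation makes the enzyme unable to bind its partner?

The wild type shows that your immobilized partner is functional, and the reference surface accounts for bulk and nonspecific signals. Loss of stimulation in solution makes a chip artifact unlikely, while Bradford error is far too small to erase a binding response. So the mutant preparations really would behave differently. What state is the protein in when you test it?

Your purification buffers contain no nucleotide. In AAA-ATPases, nucleotide binds between neighboring subunits and often stabilizes both the fold and the ring, and many conserved residues lie near that site. Wild type may tolerate hours without it while a slightly less stable mutant dissociates or settles into an inactive form. Five minutes with ATP need not reverse that. Purifying side by side would not protect you, since the same treatment can affect the two proteins unequally, and it would do so in all three preparations.

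Retained basal activity is some reassurance, because hydrolysis usually requires contacts between subunits. It argues against complete unfolding, especially if the rate matches wild type. But basal rates are often low, and partial oligomers, a small intact fraction or a contaminating E. coli ATPase could supply them. Bradford counts all that protein alike. If the partner needs a complete ring, a damaged preparation would lose binding and stimulation together, so your two assays would share one cause. You would then describe an enzyme as unable to bind when it might bind well in a cell, where ATP is always present.

A true binding defect is quite plausible, but these results would not separate it from damage during purification, so I would not write that sentence yet. Purify both proteins with Mg-ATP present from lysis onward, and confirm hexamers near your assay concentration, for example by mass photometry, before repeating the measurements. If an assembled mutant still fails in both assays, you can write with reasonable confidence that the mutation abolishes detectable partner binding at the concentrations tested.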